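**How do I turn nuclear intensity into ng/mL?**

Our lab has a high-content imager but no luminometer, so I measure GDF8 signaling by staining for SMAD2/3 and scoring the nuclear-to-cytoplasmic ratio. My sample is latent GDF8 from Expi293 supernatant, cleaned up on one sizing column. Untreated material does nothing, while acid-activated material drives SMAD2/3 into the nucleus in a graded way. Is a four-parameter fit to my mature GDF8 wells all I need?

The fit is fine, but TGFβ and activins move SMAD2/3 too. A latent host protein that copurifies and is activated by acid would produce exactly your pattern, so you need to find out how much of the response is blocked by a selective antagonist.

Take empty-vector supernatant through the same column, matching volume, fractions and concentration. Treat this mock, your sample and buffer at pH 2.5 for an hour, then neutralize. Image non-saturating dilutions of treated and untreated material with and without 100 nM GASP1, making sure it abolishes a similar response to mature GDF8.

Turn the ratios into concentrations first. Then subtract the GASP1 value from the unblocked value and multiply by the dilution factor. Report that as GASP1-sensitive GDF8 equivalents, provided dilutions agree and you recover standard spiked into activated mock. The unblocked remainder should resemble the activated mock, and if it dominates, purify further.

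Finally, try unacidified complex on cells transfected a day earlier with the protease TLL2, including mock, GASP1 and no-TLL2 wells. The evidence for this background is slim and comes from reporter assays, so let your mock show its size in imaging.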